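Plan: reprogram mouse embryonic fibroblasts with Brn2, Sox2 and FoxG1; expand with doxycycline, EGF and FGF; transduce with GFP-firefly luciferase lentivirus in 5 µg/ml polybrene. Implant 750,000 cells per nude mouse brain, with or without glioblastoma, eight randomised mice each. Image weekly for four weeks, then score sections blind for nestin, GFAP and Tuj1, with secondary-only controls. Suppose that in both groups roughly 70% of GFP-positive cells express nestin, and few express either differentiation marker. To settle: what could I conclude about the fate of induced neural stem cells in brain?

The stain reports nestin protein near GFP, so the first question is whose nestin it is. Reactive astrocytes and glioblastoma both express it, and your secondary-only controls won't reveal their processes overlapping graft cells. However, tumour nestin cannot explain the same 70% in tumour-free brains, and reactive astrocytes would bring GFAP with them, which you rarely see.

What if the cells were no longer stem cells? Had they become astrocytes or neurons, you would expect abundant GFAP or Tuj1. Incompletely converted fibroblasts could express nestin without either marker, although expansion in EGF and FGF should favour converted cells. This limits claims about potency, but leaves the observed phenotype intact.

Lentiviral labelling could also alter behaviour, but it would have to block differentiation in most cells to create this pattern. Scattered integrations and ordinary reporters are unlikely to do that.

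You could conclude that most surviving labelled cells remain nestin-positive and apparently undifferentiated at four weeks, with little astrocytic or neuronal differentiation and no evident shift caused by glioblastoma. The luciferase series will tell you how well the graft persists, since 70% describes only the survivors. Claiming retained multipotency would require recovering cells and differentiating them.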